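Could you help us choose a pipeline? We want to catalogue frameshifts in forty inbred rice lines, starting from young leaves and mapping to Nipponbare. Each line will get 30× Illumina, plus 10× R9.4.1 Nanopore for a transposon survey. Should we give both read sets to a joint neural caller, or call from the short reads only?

What matters is how unequal your two inputs are. Sparse, error-prone observations can cast doubt on an answer that plentiful, accurate ones had settled, and software doesn't necessarily discount them. Your long reads will offer conflicting lengths for homopolymers, so intact genes could be listed as frameshifted and real knockouts missed.

I would use the short reads only. At these depths in human samples, joint calling can make about three times as many errors, especially in indels, despite training on that coverage mix. It pays mainly below about 15× Illumina, or for SNPs and duplications with Nanopore near 30×.

Labs report mixed outcomes, and rice may differ. Run both pipelines at your depths on a line with trusted variants that was excluded from training, and switch only if joint calling gives the higher indel F1.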